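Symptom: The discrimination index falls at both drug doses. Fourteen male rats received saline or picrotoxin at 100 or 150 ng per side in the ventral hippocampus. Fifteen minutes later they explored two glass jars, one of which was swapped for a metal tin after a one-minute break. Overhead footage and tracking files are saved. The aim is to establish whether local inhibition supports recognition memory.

Rescore the footage for seizure signs at both doses before interpreting the index. Count wet dog shakes, facial twitching, wild running, clonic jerks and loss of posture. These typically begin 5–30 minutes after infusion, which spans your trial. Most rats can show signs at 150 ng without any aversive procedure, and 100 ng cannot be treated as a clean control.

Next, compare time spent on the sample jars, along with line crossings. Both doses can shorten sampling, leaving less to remember, and passing 30 seconds does not erase a gap from saline.

Remove rats that convulsed or explored for under 5 seconds in either phase, setting these rules before reanalysis. List signs for all fourteen, and check whether the remaining shakers carry the deficit. Unless it persists without signs or reduced sampling, report a confounded loss of novelty preference.

Follow up with lower doses and counterbalanced muscimol, since even one-minute recognition can require the dorsal hippocampus. Published outcomes are inconsistent, so let your own pilot decide what is tolerable.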